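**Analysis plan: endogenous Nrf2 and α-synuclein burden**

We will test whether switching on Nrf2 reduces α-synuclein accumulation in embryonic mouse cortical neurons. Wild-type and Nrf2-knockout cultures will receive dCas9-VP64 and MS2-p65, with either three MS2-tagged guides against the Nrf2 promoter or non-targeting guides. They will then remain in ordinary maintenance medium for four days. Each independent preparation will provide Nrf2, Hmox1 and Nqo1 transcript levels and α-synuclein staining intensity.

Induced targets with unchanged α-synuclein can be a false negative when a chemical activator such as tBHQ also stresses the neurons. Our cultures receive no activator drug, so there are no compounds to compare for Jun induction, and the standard analysis applies.

We will confirm induction of Nrf2 and its targets, then compare α-synuclein between targeting and control guides, paired by preparation. We will report the difference with its confidence interval. A reduction that is lost in knockout cultures will be attributed to Nrf2, and a null will be reported as such for these conditions.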